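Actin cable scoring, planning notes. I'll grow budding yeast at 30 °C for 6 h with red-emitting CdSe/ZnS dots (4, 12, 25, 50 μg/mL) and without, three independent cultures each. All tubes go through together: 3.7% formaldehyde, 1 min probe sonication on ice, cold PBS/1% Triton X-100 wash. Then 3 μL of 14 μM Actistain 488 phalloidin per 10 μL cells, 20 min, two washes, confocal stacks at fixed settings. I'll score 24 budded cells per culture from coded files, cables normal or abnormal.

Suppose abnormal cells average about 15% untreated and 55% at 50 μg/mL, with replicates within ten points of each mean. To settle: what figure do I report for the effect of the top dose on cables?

Let's start with what we are counting, which is cables that have survived fixation, sonication, detergent and staining. Cables are delicate, so could the preparation create our difference? Formaldehyde goes in first and crosslinks them before the rougher steps, and all tubes go through together. Handling may account for some of the 15% abnormal controls, but shared damage cannot by itself open a gap between groups. We would need the dots to leave cables normal in life yet make them fall apart after fixation in roughly four extra cells out of ten. With 85% of controls looking normal, the preparation is evidently preserving cables well, and nothing here points to such a large selective artefact.

Next, could the dots confuse the image? They will absorb 488 nm light, but their emission is narrow and red, so an ordinary green detection band should exclude nearly all of it. Any leakage from dots remaining after the washes would have to obscure cables across much of the cell to change our score, which is unlikely.

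Now we can do the subtraction. We have 55% minus 15%, and even the lowest possible treated culture, at 45%, sits well above the highest possible control, at 25%.

We should report an increase of about 40 percentage points in budded cells with abnormal cables, from 15% to 55%, after 6 h at 50 μg/mL. That is about 3.7 times the control frequency, based on three cultures and 72 cells per condition.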